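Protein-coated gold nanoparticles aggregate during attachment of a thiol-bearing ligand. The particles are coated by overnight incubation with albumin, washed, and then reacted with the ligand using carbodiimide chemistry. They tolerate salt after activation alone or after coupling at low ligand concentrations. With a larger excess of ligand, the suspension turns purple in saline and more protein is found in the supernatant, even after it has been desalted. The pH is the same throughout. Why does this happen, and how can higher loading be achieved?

The excess thiol is most likely displacing albumin from the gold. Albumin is only adsorbed, so it ends up in the supernatant and the particles lose their steric protection against salt. Stability after activation alone argues against carbodiimide crosslinking, and desalting largely excludes thiol interference in the protein assay.

To confirm, add the high ligand dose without carbodiimide. Protein release and a purple color in saline indicate displacement. For higher loading, try these in order:

1. Couple the ligand to free albumin, remove all unreacted ligand, and then coat the particles. Try 10, 20 and 50 equivalents, since heavy modification can itself cause bridging or reduce stabilizing charge.

2. Use an S-acetyl protected ligand, wash, and deprotect with 50 mM hydroxylamine at pH 7.5 for two hours. Disulfide protection is less useful because disulfides also bind gold.

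3. Crosslink the albumin shell first, for example with 1 mM BS3 for 30 minutes, then couple in several short rounds at the tolerated ligand concentration, washing between them.

If albumin is dispensable, a dense carboxyl-terminated PEG thiol coating is a sturdier fallback. Store the product with 1 mM EDTA to slow disulfide bridging, and measure accessible thiols with Ellman's reagent, spinning out the gold before reading. Total sulfur would also count ligand bound to the metal.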